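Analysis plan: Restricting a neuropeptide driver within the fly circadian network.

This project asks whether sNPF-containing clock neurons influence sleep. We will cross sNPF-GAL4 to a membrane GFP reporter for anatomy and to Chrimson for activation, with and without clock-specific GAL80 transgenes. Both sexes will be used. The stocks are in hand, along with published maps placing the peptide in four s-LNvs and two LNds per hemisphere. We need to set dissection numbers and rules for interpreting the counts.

Expected yield. We will budget for about zero labeled s-LNvs and LNds in females, and fewer than 0.5 of each per hemisphere in males. Four and two are optimistic ceilings, because a driver can reproduce only part of its gene's regulation. Even antibody-stained 40xUAS-mCD8::GFP is unlikely to close the gap. The evidence for these expectations is thin and concerns one line. It establishes neither a sex difference nor total absence, so we will check our own stock.

1. Pilot. Males and females carrying the final driver and reporter will be assessed separately. Brains will be fixed around ZT20, twenty hours after lights-on, and stained for Timeless, PDF and GFP. Clock cells will be identified before the GFP channel is viewed. Mushroom body signal will confirm that the cross and stain worked. Tagged Chrimson will get its own counts.

2. Sample size. From positives per hemisphere, r, and the countable fraction of hemispheres, f, we will calculate k/(2rf) brains for k positive cells. If r were 0.25 and f were 0.8, twenty LNds would require fifty brains, where the map suggests seven.

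3. Decision. If r is near zero, we will change drivers and pilot the replacement, or limit our aim to bounding the frequency. With no positives in n brains, the 95% upper limit on the fraction of brains with labeling is 1 − 0.05^(1/n).

4. Repressor controls. Each GAL80 will be tested against a dependable driver, such as PDF-GAL4 for PDF-GAL80. The disappearance of an already rare signal would tell us little.

5. Reporting and interpretation. We will tabulate animals, hemispheres, identified cells and positive cells. Undetected GFP will not be taken as proof that peptide or functional effector is absent. Before assigning a sleep effect to clock cells, we will consider other neurons reached by both driver and repressor.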